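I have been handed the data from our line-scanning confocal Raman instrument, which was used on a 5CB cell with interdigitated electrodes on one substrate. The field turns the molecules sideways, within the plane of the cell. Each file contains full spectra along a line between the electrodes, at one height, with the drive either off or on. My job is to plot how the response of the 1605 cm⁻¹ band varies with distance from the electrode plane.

I expect a weaker response far from the electrodes, so I would easily believe a sloping plot. But sideways rotation also changes the refractive index the light encounters. The focus will change differently at each height, and raw off/on ratios will carry that slope too.

I need 5CB's own 625 cm⁻¹ band as a reference. After checking that it is polarisation-insensitive on this instrument with an aligned, untwisted cell, I will calculate I(1605)/I(625) for every spectrum, then divide off by on. Only a trend remaining above the noise counts as different reorientation.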